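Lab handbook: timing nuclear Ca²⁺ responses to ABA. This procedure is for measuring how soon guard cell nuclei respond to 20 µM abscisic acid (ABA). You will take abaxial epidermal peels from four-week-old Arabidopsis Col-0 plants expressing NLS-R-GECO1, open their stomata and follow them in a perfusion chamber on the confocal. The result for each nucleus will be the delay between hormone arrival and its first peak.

1. Prepare 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15, and divide it between two bottles. Add CaCl₂ to 20 µM in one and label it "opening". Label the other "recording". You need both because guard cell nuclei in perfused Arabidopsis peels show Ca²⁺ fluctuations in opening buffer before they receive any ABA. This activity depends on the added calcium, small as the amount is.

2. Float the peels on opening buffer for 3 h under constant light, so that the experiment starts with open stomata.

3. Mount a peel and perfuse it with recording buffer. **This is the step that matters most.** Leaving out CaCl₂ largely prevents the background fluctuations, and no chelator is needed. If you stay in opening buffer, the first peak after the switch could be background, and its timing would say nothing about ABA.

4. Take an image every 10 s, beginning with a 5 min baseline. The mean fluorescence of each nucleus over this period is its F₀, so peaks here would distort every normalized value.

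5. Perfuse 20 µM ABA in recording buffer for 45 min, noting when it reaches the chamber. Fluctuations still appear after ABA. Whether omitting calcium alters their size or shape is unsettled, so state the buffer with your results.

6. Finish with 5 min of 100 mM CaCl₂. A rise confirms that the sensor responds, which matters especially for nuclei that stayed silent in ABA.

7. Repeat on separate peels with vehicle in place of ABA. This separates the hormone's effect from that of changing solutions.

8. Convert each trace to (F − F₀)/F₀ so that bright and dim nuclei share a scale. Apply one peak threshold to both groups, and report the delay to the first peak after ABA alongside the vehicle results.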